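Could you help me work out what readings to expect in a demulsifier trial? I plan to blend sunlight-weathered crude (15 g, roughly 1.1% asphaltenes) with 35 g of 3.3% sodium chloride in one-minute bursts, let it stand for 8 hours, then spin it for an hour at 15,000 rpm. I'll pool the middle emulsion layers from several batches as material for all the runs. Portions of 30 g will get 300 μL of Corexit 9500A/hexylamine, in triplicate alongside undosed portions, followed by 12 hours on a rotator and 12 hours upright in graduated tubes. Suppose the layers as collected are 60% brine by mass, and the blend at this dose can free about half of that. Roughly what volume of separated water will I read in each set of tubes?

Sunlight creates polar, surface-active compounds in crude that work with the asphaltenes to form tough films around brine droplets. Your centrifugation removes free oil and loosely held water, so the middle layer contains the droplets whose films survived an hour at many thousands of times gravity. The demulsifier weakens or displaces those films, the rotator lets droplets meet and merge, and standing lets the released water settle.

Each 30 g portion contains 18 g of brine, and freeing half releases 9 g. At a density of about 1.02 g/mL, that is about 8.8 mL. The additive could contribute at most its own 0.3 mL to the water layer, which barely affects the estimate.

The undosed portions contain just as much brine, but gentle rotation and 12 hours under ordinary gravity are unlikely to release water that the centrifuge could not. You might see a trace if some free brine comes along when you collect the layers. Mix the pool gently before dividing it so that all six tubes start with the same composition.

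Expect roughly 9 mL of water at the bottom of each dosed tube, beneath a dark layer of oil and remaining emulsion, and zero to a few tenths of a millilitre in each undosed tube. Relative to the approximately 17.6 mL of brine originally present, that is about 50% separation with the blend and essentially none without it.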